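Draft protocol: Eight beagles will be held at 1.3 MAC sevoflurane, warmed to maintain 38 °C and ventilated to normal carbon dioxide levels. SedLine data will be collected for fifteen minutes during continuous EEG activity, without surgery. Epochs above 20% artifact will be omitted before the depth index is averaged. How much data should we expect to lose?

Comments: Cooling commonly raises concern because it alters the EEG, but temperature is controlled here. The draft also leaves exclusion to a machine's quality score, which can skew an average if a barely detectable signal gets counted as a corrupt one. With this monitor, heavily suppressed canine EEG is sometimes flagged despite stillness, and the deepest periods are then thrown away.

For that to happen, much of the trace must be flat. This protocol collects continuous activity, at a dose below the roughly 2 MAC where heavy suppression becomes a concern with sevoflurane. Continuous anesthetic EEG produces almost no artifact, so losses should be slight and the ordinary cutoff is suitable.

1. Confirm electrode impedance and a stable end-tidal concentration.
2. Record for fifteen minutes and apply the cutoff as drafted.
3. Average within each dog, then across dogs, and state the fraction omitted.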